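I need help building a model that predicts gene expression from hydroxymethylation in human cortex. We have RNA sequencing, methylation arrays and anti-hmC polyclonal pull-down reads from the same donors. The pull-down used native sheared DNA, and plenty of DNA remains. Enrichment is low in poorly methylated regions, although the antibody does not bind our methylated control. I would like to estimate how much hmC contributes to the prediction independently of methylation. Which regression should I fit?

Antibody signal from duplex DNA can reflect both hmC and the cytosine facing it across the CpG. With some reagent lots, hmC opposite methylcytosine (mC) or hmC may be captured while hmC opposite C is almost invisible. Your hmC predictor could thus have methylation built into it, even though mC/mC itself is not bound. Adding array values as a covariate will not reliably repair this, because they do not reveal pairings on individual molecules.

I would proceed in this order.

First, denature the remaining DNA and redo the pull-down, including IgG. This matters most, as it frees the predictor from partner effects.

Second, establish whether the old reads are usable, since the concern rests on a single polyclonal. Titrate yours in gel shifts against otherwise identical hmC/C, hmC/mC, hmC/hmC, mC/mC and C/C duplexes, prepared with excess unlabelled strand. Score shifted/(shifted + free). Weak hmC/C and mC/mC binding beside strong hmC/mC binding disqualifies those reads as total hmC.

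Finally, regress expression on methylation with and without the new enrichment values, and compare held-out performance.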